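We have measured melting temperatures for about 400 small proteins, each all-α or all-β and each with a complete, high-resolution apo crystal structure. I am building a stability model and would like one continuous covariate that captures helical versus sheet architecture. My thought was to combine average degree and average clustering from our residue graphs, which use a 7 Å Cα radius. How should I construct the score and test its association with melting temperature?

Your score must distinguish the architectures before its coefficient can say anything about them. A 7 Å radius blurs them, which could hide a real association. Cα graphs work only in a slim band around 5.5 Å, so with complete coordinates I would use the more forgiving chemical definition.

Connect residues only if they are consecutive or have one of these contacts:

- A hydrogen-bond donor and acceptor are within 3.8 Å.
- Hydrophobic side-chain carbons are within 5.0 Å.
- Oppositely charged side-chain nitrogen and oxygen atoms are within 6.0 Å.
- Disulfide sulfurs are within 2.2 Å.

Recalculate both averages and regress class on them logistically. Tune the hydrogen-bond limit first, using training families. Expect separation from about 3.4 to 5.0 Å and failure by 3.2 Å. Accepting every heavy-atom contact will not do the job.

Confirm that both classes are recognised in withheld families. Then use each protein's out-of-fold log-odds as the covariate in your melting-temperature regression, allowing for chain length and relatedness. Whether this score predicts stability is something your data must establish.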